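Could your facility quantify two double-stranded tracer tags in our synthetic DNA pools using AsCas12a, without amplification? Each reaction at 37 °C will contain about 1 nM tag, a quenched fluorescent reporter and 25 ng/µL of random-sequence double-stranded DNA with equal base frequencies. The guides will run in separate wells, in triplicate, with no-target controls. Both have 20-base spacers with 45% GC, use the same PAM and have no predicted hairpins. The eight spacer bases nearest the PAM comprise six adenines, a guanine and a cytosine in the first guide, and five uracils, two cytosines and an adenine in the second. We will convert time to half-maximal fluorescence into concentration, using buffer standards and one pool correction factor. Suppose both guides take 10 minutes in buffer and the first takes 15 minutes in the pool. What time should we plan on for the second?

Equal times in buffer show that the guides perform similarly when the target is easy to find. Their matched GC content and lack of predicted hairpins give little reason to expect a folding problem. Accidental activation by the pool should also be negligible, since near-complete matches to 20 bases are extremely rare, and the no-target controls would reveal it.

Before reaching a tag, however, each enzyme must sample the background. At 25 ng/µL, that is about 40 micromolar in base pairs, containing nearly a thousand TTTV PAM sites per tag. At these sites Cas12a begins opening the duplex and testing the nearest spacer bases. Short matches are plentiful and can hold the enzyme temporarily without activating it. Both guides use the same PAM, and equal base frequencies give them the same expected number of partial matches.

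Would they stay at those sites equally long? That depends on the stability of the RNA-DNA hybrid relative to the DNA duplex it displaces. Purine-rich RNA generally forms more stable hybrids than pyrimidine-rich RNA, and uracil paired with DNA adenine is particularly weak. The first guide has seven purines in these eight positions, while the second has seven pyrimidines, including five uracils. That contrast is enough to put a shared correction in doubt, but the stability of perfectly paired hybrids cannot give the net delay. The guide also meets mismatched sites, where uracil can pair with guanine, and it must successfully invade the tag when it finally arrives. These effects need not favor the same guide.

What experiments suggest, on limited evidence so far, is that pyrimidine-rich seeds, especially those rich in uracil, are usually the most hindered by background DNA. Adenine-rich seeds like the first are among the least affected. The mechanism remains uncertain and individual guides can be exceptions, but the second is at real risk of taking several times its buffer value.

A reasonable planning figure is roughly half an hour or more, with a read long enough to establish the plateau. Applying the first guide's factor of 1.5 would then make the second tag appear much scarcer than it is. The facility should replace that factor with a standard curve for each guide in 25 ng/µL of tag-free background DNA. The 1 nM standard on the second curve will give the time to schedule for routine samples.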